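For capsule-confined Ixodes scapularis larvae on fipronil-baited white-footed mice, estimating completed feeding as day 2 attached larvae minus day 4 attached larvae overstates efficacy once protection is incomplete. Expect a figure roughly 10 to 15 percentage points higher than you get by recovering replete larvae, enough to report 100% control while ticks are still feeding successfully.

In this system, subtraction undercounts completed feeding in both treated and control groups, but it misses a larger share on treated mice. A likely explanation is that dead larvae stay attached while late or previously hidden larvae enter the count and mask departures. Subtracting group means may also contribute, because gains on protected mice can cancel departures from unprotected ones. Recovering replete larvae avoids both problems and finds survivors that subtraction misses, although over a third of applied larvae still go unaccounted for.

Microscopy remains the right tool for asking whether visible larvae attach, engorge or die in place. When controls feed normally and treated hosts yield no engorging or replete larvae, as happens a day after baiting, the methods agree and 100% is the right figure. If you have only attachment counts, report completed feeding as unmeasured.

The bias is not established for other drugs, tick stages or species, so check before relying on subtraction there. On a few controls and partly protected hosts, compare each host's subtraction result with its replete count. Per-host subtraction can serve as a rough index if it captures the same share in both groups and never gives zero for a host with survivors, but confirm any 100% by recovery.

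Report results for each host, because one mouse can produce all of a group's survivors. Measuring plasma fipronil sulfone is one way to interpret failures. Nearly all survivors come from mice with no quantifiable level, although such mice can still be partly protected. To capture later losses, you can hold replete larvae for eight weeks and recalculate efficacy from molted nymphs.

For the main measurement, apply 40 larvae to each of about ten treated and ten control hosts per time point. House each over its own water moat, and search it twice daily through day 4, continuing while live larvae are feeding. Calculate efficacy as 100 × (C − T) / C, where C and T are the mean numbers of replete larvae recovered per control and treated host.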